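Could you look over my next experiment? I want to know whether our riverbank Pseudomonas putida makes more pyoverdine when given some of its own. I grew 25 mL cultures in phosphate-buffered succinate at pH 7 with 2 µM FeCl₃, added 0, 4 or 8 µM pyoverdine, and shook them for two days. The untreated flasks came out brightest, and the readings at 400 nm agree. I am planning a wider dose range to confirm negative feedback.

Change the iron source before widening the range. Your bright controls indicate iron limitation, and added pyoverdine relieves it, which can hide stimulation behind an overall fall. Fresh ferrous sulfate at 2 µM can keep controls repressed for both days without any chelator, despite the shaking.

Put iron-free medium in acid-washed flasks and add 0, 1, 4 or 8 µM pyoverdine first, so that it can catch the iron before it precipitates. Then give each flask 50 µL of just-made, filter-sterilized 1 mM FeSO₄. Run your FeCl₃ series alongside, inoculate lightly, and shake for two days at room temperature. With a 1 cm cuvette, net synthesis in µM is supernatant A400/0.019 minus the dose.

This behavior is documented for just one strain, so check that your ferrous controls grow and stay nearly colorless. Otherwise, find the lowest iron level that achieves this. Also check that 1 µM Fe(II) alone represses, since induction by the 1 µM dose would then be hard to blame on sequestration. Judge stimulation against the ferrous control.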